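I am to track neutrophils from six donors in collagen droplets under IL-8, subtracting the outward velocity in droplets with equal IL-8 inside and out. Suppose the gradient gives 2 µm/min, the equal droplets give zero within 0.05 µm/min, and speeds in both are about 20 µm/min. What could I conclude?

My zero comes from a sample that has itself been treated. If such a reference produces some of the response under study, subtracting it shrinks the answer. That can happen in these droplets: cells may edge outward despite equal additions, possibly because collagen adsorbs attractant, so that real chemotaxis gets subtracted.

But the loss requires a drift, and here the cells are moving briskly with no net direction. At most I would remove 0.05 from 2 µm/min. Their matching speed also shows that faster movement alone doesn't explain the outward travel. I'll subtract as planned, calculate a confidence interval across donors and, provided it excludes zero, report chemotaxis of about 2 µm/min.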